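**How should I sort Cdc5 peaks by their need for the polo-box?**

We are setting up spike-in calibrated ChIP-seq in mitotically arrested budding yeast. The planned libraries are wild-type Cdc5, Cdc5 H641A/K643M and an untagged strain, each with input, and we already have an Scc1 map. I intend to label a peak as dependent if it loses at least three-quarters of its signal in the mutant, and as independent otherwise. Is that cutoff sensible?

**Best answer:** The choice of mutant matters far more than the cutoff. With only its phosphate pincer mutated, Cdc5 tends to keep around 50–70% of its occupancy at cohesin sites. Your rule would label those peaks independent even though they rely almost wholly on docking. Calibration cannot help, because the protein really is still there.

Add libraries for an allele that alters the peptide-binding cleft, preferably W517F/V518A/L530A, and classify from those. W517F/H641A/K643M is another option. The former needs a repressible wild-type copy for growth, which you should silence from about 30 minutes before G1 release through to the G2/M harvest. Use the native promoter for the mutant and confirm equal protein abundance.

For every peak, take calibrated ChIP/input and calculate (cleft mutant − untagged)/(wild type − untagged). Arm peaks overlapping Scc1 should fall close to zero, whereas subtelomeric signal can persist. The expected sizes are only loosely established, so plot both mutants' distributions before fixing a threshold. Calling a peak phosphorylation-dependent also takes a partner phosphosite mutant that still binds chromosomes, since cleft changes might affect folding.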